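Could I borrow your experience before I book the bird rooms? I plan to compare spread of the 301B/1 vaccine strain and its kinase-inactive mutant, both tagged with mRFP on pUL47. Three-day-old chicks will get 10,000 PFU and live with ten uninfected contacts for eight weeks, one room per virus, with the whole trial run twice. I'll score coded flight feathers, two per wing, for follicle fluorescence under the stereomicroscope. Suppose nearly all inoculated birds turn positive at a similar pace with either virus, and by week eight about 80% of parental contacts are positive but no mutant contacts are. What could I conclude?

The first thing I would check is whether the mutant could spread without your seeing it. Your inoculated birds largely settle that, because the mutant reaches their follicles and expresses visible pUL47-mRFP at the usual pace. Sampling four feathers might miss an occasional patchy infection, but hardly all of roughly sixteen infections expected among twenty contacts.

Time is also unlikely to run out. Allowing roughly two weeks for donors to shed and another two or three for contacts to fluoresce leaves about three weeks to spare, and the parental group shows that the window is adequate. Very inefficient spread could still escape you. Zero of twenty gives an approximate upper 95% limit of 15%, and somewhat more uncertainty applies because birds share rooms. That remains far from 80% in a repeated trial.

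An unintended mutation elsewhere could impair transmission while sparing growth within the bird. It would have to hit one of relatively few functions, so it is less likely than your deliberate change, although repeating the trial with the same clone does not test it. Genome sequencing or a repaired virus would address that.

You could conclude that the mutant infects inoculated chicks and reaches feather follicles but fails to spread detectably, which is strong evidence that kinase activity is needed for efficient natural transmission. You could not say whether the block lies in shedding infectious virus or in establishing infection in contacts. I would book the rooms, and keep terminal contact spleens for PCR if you want to distinguish no infection from infection that never reaches feathers.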